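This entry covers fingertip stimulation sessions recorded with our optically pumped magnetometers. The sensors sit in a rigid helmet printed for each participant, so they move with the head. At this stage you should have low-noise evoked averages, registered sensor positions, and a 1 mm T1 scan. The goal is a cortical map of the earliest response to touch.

1. Extract white and pial meshes with matched vertices, because each dipole's direction needs both ends of the cortical thickness.
2. Thin the white mesh to about 30,000 vertices, then reuse its retained indices and faces for the pial mesh. Separate thinning breaks the matches.
3. Give each white vertex w the direction (p − w)/‖p − w‖, where p is its pial match, and regenerate the lead fields. This step matters most, since it shifts directions about 25° from the surface normals and allows for slanted columns.
4. Skip restoring or patch-averaging the dense white normals. Whatever the sensor, that shifts directions only about 10°, while MEG's detection limit is near 15°.
5. Verify that limit for our helmet, because it rests on sparse evidence from cryogenic systems. Simulate patches at the session's noise level, rotate orientations in 7° increments, and note where free energy drops by 3.
6. Also invert the real averages with ordinary decimated normals. A free energy advantage above 3 for the new directions supports keeping them.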